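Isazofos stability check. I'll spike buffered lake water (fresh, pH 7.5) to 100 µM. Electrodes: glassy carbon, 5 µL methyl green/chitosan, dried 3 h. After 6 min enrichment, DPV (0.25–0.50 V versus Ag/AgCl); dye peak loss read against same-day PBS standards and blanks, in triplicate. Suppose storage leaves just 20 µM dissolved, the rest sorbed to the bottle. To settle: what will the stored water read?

The standards are in PBS while the sample is lake water, so anything else in the lake that suppressed the dye peak would count as isazofos. Could calcium, magnesium, potassium or glucose do that? They would have to react with the dye, bind it or block the film. These ions, at roughly millimolar levels or below in fresh water, are not electroactive at 0.25–0.50 V, have no attraction to a cationic dye and bind chitosan only weakly. The PBS blanks already carry about 150 mM salt. Glucose is a trace constituent of lakes and essentially inert on this electrode at pH 7.5, and buffering keeps pH from shifting the peak. None should cause a loss comparable to the pesticide's.

The electrode samples only dissolved isazofos during the 6 min enrichment, so material on the bottle wall contributes nothing. The stored water will read about 20 µM, or 20% of the spike, within triplicate scatter. I'll record that as an 80% loss from solution, which in this case is due to sorption.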